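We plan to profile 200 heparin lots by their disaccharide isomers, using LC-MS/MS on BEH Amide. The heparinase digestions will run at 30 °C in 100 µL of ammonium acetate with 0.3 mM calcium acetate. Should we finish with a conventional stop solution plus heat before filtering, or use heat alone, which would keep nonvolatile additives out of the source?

Both routes end the reaction, but they can leave its ingredients in different states. A cofactor remains chemically active after its enzyme is dead, and may go on to affect whatever it repeatedly touches downstream.

With heat alone, free calcium reaches your column in every injection. BEH Amide resolution is reported to decline rapidly under those conditions, although this rests on one laboratory's experience and calcium is only the likely agent. Minor isomers could pick up signal from their neighbours, making good lots look atypical.

Take the first route, and make the stop solution EDTA, whose job here is column protection. Add 5.3 µL of 50 mM stock to each completed digest for 2.5 mM, then heat at 95 °C for 10 minutes. Spin and filter through regenerated cellulose, avoiding polyethersulfone and polypropylene plates, which can leach polymers. Check suppression with and without EDTA on a spare column. If it is substantial, divert the EDTA's elution window to waste, or lower the dose while keeping an excess.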